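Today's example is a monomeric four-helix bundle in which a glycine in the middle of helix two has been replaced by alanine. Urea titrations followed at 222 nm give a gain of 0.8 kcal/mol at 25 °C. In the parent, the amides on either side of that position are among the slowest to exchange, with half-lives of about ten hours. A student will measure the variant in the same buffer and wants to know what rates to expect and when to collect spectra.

These two kinds of data arise in different ways. Ellipticity adds up the helix present throughout the molecule at each urea concentration. An amide exchanges when its protecting structure opens, and the slowest amides generally have to wait for the whole fold to come apart.

Recall when those measurements can diverge. If a modification steadies a helix that frays independently, the titration can shift although the core is scarcely affected, and a two-state fit then exaggerates the global gain. So our first step is to locate the change. Here its neighbors are among the slowest amides in the parent. The alanine sits in the last structure to open, and we can use the ordinary prediction.

Second, convert the energy to a rate ratio. RT is 0.593 kcal/mol, so exp(0.8/0.593) is about 3.9. Ten-hour half-lives should become roughly forty hours.

Third, sample each protein over its own expected decay, from about a quarter of a half-life to three half-lives. That means serial two-dimensional spectra from 2.5 to 30 hours for the parent and from 10 to 120 hours for the variant, with an initial reference spectrum for each. Keep temperature and solution conditions matched to the titrations, and confirm that the variant remains monomeric.

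Fourth, fit each peak to an exponential and divide the intrinsic rate by the observed rate to get its protection factor. Use each protein's own intrinsic rates, because the substitution alters the exchange chemistry at that residue and the next.

Fifth, confirm that refolding is much faster than chemical exchange, the EX2 condition, for example by checking the pH dependence of the rates.

Finally, calculate ΔΔG = RT ln(PF_variant/PF_parent) for the most protected core amides, listing faster sites separately. The student should expect about 0.8 kcal/mol and should book the full five days.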